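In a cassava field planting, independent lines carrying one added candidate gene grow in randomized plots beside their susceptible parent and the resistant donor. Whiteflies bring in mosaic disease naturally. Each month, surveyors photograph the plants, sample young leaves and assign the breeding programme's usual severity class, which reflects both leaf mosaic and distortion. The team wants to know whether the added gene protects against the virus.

A severity class arises in two stages: infection produces several symptoms, and an observer compresses them into one number. Write mosaic as M(V) and distortion as D(V), where V is viral load. When the worst feature determines the class, the record is roughly S = max(M, D).

Suppose one gene lowers V tenfold, and M falls while D stays high. Then S stays high too, concealing the protection. Summing also blurs which symptom changed. Distortion might need less virus than mosaic does, but that explanation is unproven, and evidence for such a split comes from one other system.

It follows that M and D must be scored separately, blind, at each visit, against uninfected plants of the same line. The gene's effect is the difference from the susceptible parent, so donor-like health is unnecessary. Compare plot-level scores for each symptom by Mann–Whitney tests, correcting for multiplicity. Measure V by qPCR, calculate V(parent)/V(line), and check which symptom follows it.

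Reproducibly lower V with either symptom reduced across independent lines supports resistance. Whatever symptom remains marks the protection as incomplete.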